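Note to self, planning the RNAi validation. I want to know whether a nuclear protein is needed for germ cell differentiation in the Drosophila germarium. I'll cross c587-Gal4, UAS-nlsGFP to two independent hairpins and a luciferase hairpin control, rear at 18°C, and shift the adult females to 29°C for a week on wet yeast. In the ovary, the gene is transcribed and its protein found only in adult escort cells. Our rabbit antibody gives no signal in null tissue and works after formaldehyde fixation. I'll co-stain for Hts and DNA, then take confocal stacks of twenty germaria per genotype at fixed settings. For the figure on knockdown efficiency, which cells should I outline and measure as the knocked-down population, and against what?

The protein is found only in adult escort cells, while c587 drives expression in escort cells and usually also in the earliest follicle cells. GFP therefore marks a somewhat larger population than the one with anything to lose. A germarium has a few dozen escort cells among well over a hundred other cells, so outlining the whole structure would bury their nuclear signal in background. Including GFP-positive follicle cells would dilute it too.

Could neighbouring cells serve as an internal reference? Germ cells and follicle cells lack the protein, so they report only background. GFP-negative escort cells would be rare and unrepresentative. The real comparison has to be escort cells in the luciferase control, which also matches the temperature shift and number of UAS transgenes.

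Escort cells divide little, so depletion depends mostly on protein turnover. With a one-day half-life, a week leaves about one percent of the starting pool, whereas a four-day half-life leaves about thirty percent. Antibody staining will capture that difference directly. Leaky Gal4 activity at 18°C worries me little, since there is no larval ovarian expression to disrupt, and the blank null tissue largely settles specificity.

Failed differentiation could distort the germarium, but escort nuclei should remain recognisable as GFP-positive nuclei among the germ cells, anterior to where follicle cells surround Hts-marked cysts. Choosing them by target staining would systematically exclude the best knockdowns.

I will outline those escort nuclei using GFP and DNA, blind to genotype and with the antibody channel hidden. I will subtract the signal in nearby germ cell nuclei, average within each germarium, and plot each hairpin as a percentage of identically selected luciferase control escort cells, treating flies as the independent replicates. My one additional check is to count escort nuclei, because losing the most depleted cells would make knockdown look weaker. I am confident that this is the right population and the right comparison.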